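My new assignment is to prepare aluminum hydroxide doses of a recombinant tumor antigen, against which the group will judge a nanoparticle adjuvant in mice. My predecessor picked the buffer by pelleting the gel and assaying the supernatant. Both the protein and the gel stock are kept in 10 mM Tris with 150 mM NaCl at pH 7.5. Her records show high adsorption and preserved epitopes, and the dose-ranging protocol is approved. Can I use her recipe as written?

I would hesitate if she had obtained that binding in a nearly salt-free buffer, because alum can then adsorb well, immunize poorly and make its rival look too good. But both stocks contain 150 mM NaCl, so combining them leaves the ionic strength near physiological whatever the mixing ratio. That concern does not apply. I will follow her recipe, keep the aluminum dose and the mixing and holding times constant, and compare antibody responses after each injection as approved. There is no reason to spend mice on additional buffers.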